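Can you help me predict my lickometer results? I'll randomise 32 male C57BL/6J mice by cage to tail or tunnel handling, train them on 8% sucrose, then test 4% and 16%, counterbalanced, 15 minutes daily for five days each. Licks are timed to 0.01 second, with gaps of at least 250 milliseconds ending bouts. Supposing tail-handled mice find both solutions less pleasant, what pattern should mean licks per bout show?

Licks per bout tracks how palatable a solution is. Mice keep licking longer before pausing when they like the taste, so bout size generally rises with sucrose concentration across your range. Total intake can level off or fall as calories bring satiety, but that affects the number of bouts more than their size.

You might wonder whether the 250 millisecond cutoff would chop up continuous licking. Mice lick roughly every 100 to 140 milliseconds, so ordinary intervals fall well below it, and your timing resolves that easily. An occasional missed contact will split a bout, but the same rule applies to both groups and should not change their ranking. Counterbalancing spreads order effects across the two concentrations.

You should therefore see more licks per bout at 16% than at 4% in both groups, with tail-handled mice below tunnel-handled mice at each concentration. That means main effects of concentration and handling, with no interaction required. Tunnel-handled mice drinking 16% should be highest, and tail-handled mice drinking 4% lowest.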